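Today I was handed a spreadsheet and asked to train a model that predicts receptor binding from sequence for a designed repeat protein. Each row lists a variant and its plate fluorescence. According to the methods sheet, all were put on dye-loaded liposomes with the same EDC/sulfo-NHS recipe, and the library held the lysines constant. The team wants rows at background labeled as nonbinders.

I can't trust those labels yet. Constant lysines don't guarantee comparable coupling, and other substitutions can blank a real binder, probably by changing its loading or orientation. My model might learn conjugation behavior, and cross-validation wouldn't reveal that.

I'll mark the blank rows as unresolved and request new measurements of the parent and variants through one attachment point. That means the same terminal Avi-tag away from the binding face, BirA biotinylation, free biotin removal, and equimolar loading onto one neutravidin-liposome stock. I'll train on those readings and spot-check free proteins by SPR.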